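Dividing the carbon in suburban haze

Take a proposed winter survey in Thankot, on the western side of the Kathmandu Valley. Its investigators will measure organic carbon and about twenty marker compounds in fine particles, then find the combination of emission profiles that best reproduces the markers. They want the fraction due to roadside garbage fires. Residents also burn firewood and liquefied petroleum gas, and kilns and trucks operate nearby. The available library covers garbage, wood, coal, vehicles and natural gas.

A source's size is a poor guide to its influence on this calculation, known as chemical mass balance. Gas is assigned one or two percent of organic carbon in Kathmandu Valley winter models, but garbage climbs by approximately half when gas is excluded. The fit statistics give almost no warning.

The investigators should therefore use all five profiles, with natural gas representing the bottled fuel. They should next repeat the calculation without gas, leaving everything else fixed, and compare each contribution. Differences larger than the model's uncertainty call for reporting both estimates. Finally, they should replace the garbage and wood profiles one at a time and give the resulting range.

A student might ask, "Will adding that profile definitely give us the right garbage number?"

No. Natural gas is a workable substitute whose match to bottled gas has not been verified, and the lower garbage estimate has not been shown to be more accurate. What the paired runs do reveal is how much the answer depends on that choice. Keep gas in the base model and make the comparison.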